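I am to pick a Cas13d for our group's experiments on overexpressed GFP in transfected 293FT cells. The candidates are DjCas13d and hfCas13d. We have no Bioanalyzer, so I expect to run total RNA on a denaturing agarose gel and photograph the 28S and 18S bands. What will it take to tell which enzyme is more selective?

Ordinarily I'd trust sharp bands, but DjCas13d leaves rRNA unbroken while upsetting hundreds of genes when its target is this abundant. My gel would probably tie it with the far more selective hfCas13d. A backwards answer is possible too, albeit with only one guide as precedent.

Because GFP is overexpressed, I can rank them by untargeted mCherry, whereas an endogenous target would send me straight to RNA-seq. I'll measure dimming at 48 hours against each enzyme's non-targeting wells. Assuming both silence GFP, I'll pursue whichever dims mCherry less and settle the choice by RNA-seq.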